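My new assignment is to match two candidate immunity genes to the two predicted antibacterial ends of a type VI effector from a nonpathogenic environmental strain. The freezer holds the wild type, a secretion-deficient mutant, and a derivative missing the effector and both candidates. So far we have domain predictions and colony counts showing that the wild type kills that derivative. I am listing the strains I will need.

A quick answer from these strains could report one pair where there are two. Taking away immunity does not necessarily make kin sensitive. If they withstand one working domain, the other will explain all the killing, and one gene will seem sufficient. A secretion blot would not warn me.

So I should plan for a second species. I will try laboratory E. coli, first expressing each domain there to check sensitivity, with periplasmic targeting for any cell-wall enzyme.

That choice changes my attacker too, because its remaining effectors would swamp the signal. I must find and delete them along with mine, leaving immunity and structural genes. Hcp should still be exported. Killing above the secretion-deficient level would send me looking for an overlooked effector.

Into that background go empty vector, full effector, and each secreted truncation. Each prey species gets four versions, covering neither, either, and both candidates. I will call a pair wherever just one candidate blocks a truncation. Should kin reveal both pairs, I can drop the foreign panel.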